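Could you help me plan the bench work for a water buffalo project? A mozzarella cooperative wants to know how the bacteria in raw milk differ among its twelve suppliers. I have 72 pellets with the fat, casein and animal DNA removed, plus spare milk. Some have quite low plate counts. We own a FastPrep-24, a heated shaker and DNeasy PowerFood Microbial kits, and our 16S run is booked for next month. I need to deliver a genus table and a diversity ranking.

Order lysozyme, mutanolysin and proteinase K now, because digesting before you beat matters most. With cow's milk, even fierce beating by itself tends to leave Staphylococcus and Streptococcus underrepresented and Shannon diversity lower, with no warning from amplicon yield. Extraction effects can rival the supplier differences you are after.

1. Take up each pellet in 450 µL Solution MBL containing 100 U mutanolysin and lysozyme. The published lysozyme dose is ambiguous, so use 25 µg/mL final, record it and never vary it.
2. Hold at 37 °C and 350 rpm for 30 minutes.
3. Pipette in 10 µL proteinase K at 12.5 mg/mL and continue at 55 °C and 350 rpm for 30 minutes. Neither digestion needs an hour.
4. Give the lysate 10 minutes at 70 °C and move it to a PowerBead tube.
5. Beat at the setting chosen below.
6. Finish the kit's column purification. Leave 35 µL PCR-grade water on the membrane for one minute at room temperature, then spin for one minute at 13,000 × g.
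7. Run only as many first-stage PCR cycles as your lowest-count milks reliably need, since extra cycles erode diversity.
8. Rank suppliers by exp(−Σ p ln p), where p is each taxon's fraction of the reads.

Settle step 5 before touching the real pellets. Process a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium, changing only the beating. Give some portions 10 seconds at 4 m/s and others six 30-second bursts at 6.5 m/s, with a minute on ice halfway. Gentle treatment can miss Corynebacterium, while harsh treatment can shrink the Gram-negative share, so let closeness to the known composition decide.

Finally, findings are inconsistent across labs and may not transfer to buffalo. Extract your spare milk in replicate with and without digestion, comparing genus proportions, generalized UniFrac distances and effective diversity. Keep the enzymes unless the differences fall within replicate scatter.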